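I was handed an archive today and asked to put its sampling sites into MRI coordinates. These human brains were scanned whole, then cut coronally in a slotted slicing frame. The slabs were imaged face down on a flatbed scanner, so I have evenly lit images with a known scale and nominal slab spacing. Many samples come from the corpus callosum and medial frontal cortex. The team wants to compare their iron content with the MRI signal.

My first thought is to fit one plane per slab. But the frame only guides the blade. The fissure can still open or close, and the hemispheres could slide along the frame, so a perfectly flat face may span two MRI depths. The scanner cannot undo that.

I can keep a bilateral fit wherever both sides and the midline agree. Elsewhere I need two 3D hemisphere masks and two registrations. I'll downsample to MRI resolution, match modality independent neighborhood descriptors, and run rigid, affine and in-plane stages, the last with about 32 Gaussian radial basis control points.

Could I stop there? No, I would just be bending the wrong anatomy into shape. Each run needs a final optimization of all three displacement directions together. A 3 mm depth allowance feels generous but can be too small, so I'll give it about 7 mm.

For the medial samples, I'll blend with T = wT_left + (1 − w)T_right, fading w from one to zero across the midline without creating folds. That taper is untested and the sliding is an inference, so I'll check against landmarks I haven't fitted.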